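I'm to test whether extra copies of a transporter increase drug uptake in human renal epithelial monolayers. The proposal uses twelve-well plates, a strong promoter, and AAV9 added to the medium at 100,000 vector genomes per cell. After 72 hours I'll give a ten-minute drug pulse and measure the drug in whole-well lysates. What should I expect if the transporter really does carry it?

I'll be averaging over every cell, using a vehicle whose record was built in another setting. Vehicles don't reliably keep their efficiency when moved, and an average shrinks any effect in proportion to the cells missed.

AAV9, for all its success in animals, reaches only a few percent of these cells. Even a fivefold rise in each would lift the whole well by something like a tenth. I expect a nearly flat result, which could pass for evidence against transport.

I'll propose AAV6 instead, because it can reach upwards of nine cells in ten, perhaps through different receptors. As the supporting evidence is modest, I'll first compare AAV6, AAV2 and AAV9 carrying one GFP cassette, at 100,000 genomes per cell, by flow cytometry at 72 hours. Then I'll put the transporter in the leader and confirm its coverage by staining before measuring uptake.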